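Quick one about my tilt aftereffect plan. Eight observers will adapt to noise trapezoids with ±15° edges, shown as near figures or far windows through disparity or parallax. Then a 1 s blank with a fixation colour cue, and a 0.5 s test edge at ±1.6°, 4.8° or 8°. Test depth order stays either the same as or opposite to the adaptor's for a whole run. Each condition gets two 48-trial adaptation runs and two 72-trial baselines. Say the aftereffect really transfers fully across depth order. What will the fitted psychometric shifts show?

Let's put the sizes side by side. An adaptor 15° from the test orientation sits near the peak of the repulsive tilt aftereffect, so we expect roughly 1 to 3°. Our test levels are 3.2° apart and reach ±8°. With a rough psychometric standard deviation of 2°, even a 3° shift leaves points on both flanks. We would need a shift approaching 8° before the range ran out and disguised a difference between conditions.

Next we check timing. The blank and test together last 1.5 s, while adaptation maintained through a run decays over several seconds to minutes. We will lose some of the fast component, but the delay is identical for both depth orders. Holding test depth order fixed also allows some adaptation to the tests themselves, but these are brief and balanced around zero, so they should add little net tilt, and matching baselines absorb any static bias from depth order.

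Could noise swamp the comparison? We have 96 adaptation trials per condition, or 16 per level, and 144 baseline trials. That gives rough standard errors of 0.5° and 0.4° on the fitted midpoints, or 0.6° on each shift. The same-minus-opposite difference is then uncertain by about 0.9° per observer and 0.3° across eight, before individual variation. A 2° aftereffect should be clear, and its absence in one condition would be obvious, although a 20% reduction could escape us.

So with full transfer, we should see baseline-corrected shifts of the same sign and about the same size for same and opposite depth orders, for both disparity and parallax. The tilt judged vertical will move toward the adapting orientation by roughly 1 to 3°, because tests look repelled from it, and the direction will reverse between +15° and −15° adapting edges. The group difference between depth orders should lie near zero, within roughly ±0.7°.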